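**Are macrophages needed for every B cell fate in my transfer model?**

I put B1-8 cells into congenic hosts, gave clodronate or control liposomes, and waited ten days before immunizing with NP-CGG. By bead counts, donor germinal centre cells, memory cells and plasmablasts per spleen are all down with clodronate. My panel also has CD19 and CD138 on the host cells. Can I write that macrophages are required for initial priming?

**Best answer**

You can't tell yet. Clodronate may have removed much of the whole B cell population, and waiting doesn't guarantee recovery. A spleen with a fifth of its B cells could give a fifth of the responders with priming intact. This rests on little evidence and isn't seen by every lab, so look at your own B cell totals, keeping CD19-dim plasmablasts in the gate.

If they're down, state that as a separate finding. Then replot each mouse as 100 × donor subset events ÷ all B cell events (host B cells if donors are plentiful). Run statistics on the logs, blocking on experiment. Subsets that now look normal offer no evidence of a specific macrophage requirement. Any that stay low and also lose share among donor cells are your candidates.

Validate this with unimmunized hosts given each treatment. You want equal donor frequencies. If you get equal donor numbers despite host loss, stay with counts. If you get neither, scale responding counts to each treatment's mean unimmunized donor count.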